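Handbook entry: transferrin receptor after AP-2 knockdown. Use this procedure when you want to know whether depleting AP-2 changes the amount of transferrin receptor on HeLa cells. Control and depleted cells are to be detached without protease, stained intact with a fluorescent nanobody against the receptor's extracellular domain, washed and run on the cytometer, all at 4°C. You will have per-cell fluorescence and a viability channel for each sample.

Brightness can mislead when a label has time to enter cells with its receptor. That is the probable, though unproven, reason why a continuously secreted nanobody reporter for DMA-1 dims in worm PVD neurons lacking AP-2. Here the cells stay at 4°C from staining to measurement. Uptake is prevented, so the ordinary reading applies.

1. Chill cells and buffers before adding nanobody, so that endocytosis has stopped when binding begins.
2. Stain equal cell numbers with the same saturating concentration for the same time, so that labeling is comparable.
3. Wash in cold buffer and keep tubes chilled until acquisition. This removes free label while keeping bound label outside.
4. Gate on live single cells, because damaged membranes admit nanobody and doublets inflate intensity.
5. Acquire everything at the same settings and subtract the median of an irrelevant-nanobody control, which accounts for background.
6. Divide the corrected knockdown median by the corrected control median within each independent experiment, to allow for day-to-day variation.

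Report that ratio as relative surface receptor, and read brighter cells as having more.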